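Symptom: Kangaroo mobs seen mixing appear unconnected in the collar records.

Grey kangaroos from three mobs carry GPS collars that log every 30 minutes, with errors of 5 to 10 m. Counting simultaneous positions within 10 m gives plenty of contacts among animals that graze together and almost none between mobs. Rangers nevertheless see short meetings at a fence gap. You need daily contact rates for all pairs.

Cause: Short meetings fall between fixes.

Remedy: Estimate each kangaroo's path with a continuous-time movement model, using one shared minute-by-minute grid. Flag separations within 10 m, reduce the flags to one yes or no per half hour, and express the result per day.

Essential check: Keep the original rates, because this remedy can remove contacts inside a mob. Individually fitted paths can stray a few metres from the fixes and hold grazing partners just out of range for a whole half hour. Partners with many recorded contacts may end up with a net loss, which a better-connected network will conceal. Subtract the raw rate from the predicted rate for each pair. Count new, missing, higher and lower links, keeping same-mob pairs apart from the rest. At recorded contacts, see how far apart the paths put the animals.

Reporting: Take fence-gap links from the predictions, and show both rates wherever mob-mates lose contacts. Neither is known to be correct, so rerun at 5 and 15 m and measure errors on thinned tracks of simulated mobs.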